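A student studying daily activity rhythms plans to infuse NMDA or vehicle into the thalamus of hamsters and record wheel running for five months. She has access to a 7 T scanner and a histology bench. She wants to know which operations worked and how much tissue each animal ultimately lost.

**How do lesion images arise?** NMDA causes oedema, which appears bright on T2 scans and is clear and largest at one hour. Vehicle produces almost none.

**What should she conclude from scanning then?** Little brightness suggests failure. Substantial brightness indicates success but exaggerates volume roughly fivefold.

**How should she measure final damage?** She should multiply summed neuron-free areas on NeuN-stained sections by their spacing. Glia blur cresyl violet borders, so low-power outlines miss about half, and more after months. Reports are mixed, so she should first compare scans and both stains in pilot hamsters.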